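A hasty reader, seeing little interferon staining in sooty mangabey blood cells, might decide that they barely respond to virus. They actually respond quickly and stop early. If secretion is blocked too late, the interferon has already escaped, and the stain finds little to detect.

Likewise, blocking fat export from the larval fly gut fills it with droplets within hours, but a day later few remain, possibly because uptake also fails. Both measurements concern a temporary store, inspected after it has dwindled.

Apply this to a design question.

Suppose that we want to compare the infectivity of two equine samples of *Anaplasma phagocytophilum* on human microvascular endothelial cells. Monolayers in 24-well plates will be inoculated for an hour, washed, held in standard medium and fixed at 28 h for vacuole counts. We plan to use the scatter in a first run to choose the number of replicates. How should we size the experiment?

The calculation assumes that what is counted lasts until the endpoint. If it drains away beforehand, replication only makes a biased answer more precise.

| Role | Blood cells | Fly gut | This assay |
|---|---|---|---|
| Store | Interferon | Droplets | Primary vacuoles |
| Loss | Secretion | Cause uncertain | Possible release |
| False reading | Weak response | No retention | Low infectivity |

If one sample's vacuoles empty sooner, it could seem less infectious for that reason alone.

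Settle the timing before the replicates. In monkey RF/6A cells, vacuoles begin releasing progeny at about 18 h, and untreated counts at 26 h are roughly fourfold low. Chloramphenicol at 105 µM from 16 h preserves one round of infection until 24–26 h. For other strains and hosts, the problem is a suspicion to test. Put hourly supernatants from each sample onto fresh cells to locate the start of release. Add the drug about two hours before that onset, maintain it until fixation, and check that vacuoles are countable and stay full. Then calculate the number of replicates from the scatter among these arrested cultures.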